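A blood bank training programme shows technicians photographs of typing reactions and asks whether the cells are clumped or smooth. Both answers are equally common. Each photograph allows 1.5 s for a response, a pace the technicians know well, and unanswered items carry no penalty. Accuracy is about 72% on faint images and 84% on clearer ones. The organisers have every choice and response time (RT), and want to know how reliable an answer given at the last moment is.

Suppose evidence accumulates from zero, with drift v and noise variance σ² per second, until it reaches +B or −B. For a decision at time t, the log odds of being correct are 2vB(t)/σ².

If B is constant, the window merely removes slow trials. Drift varies between trials, and slow ones tend to have weaker drift, so accuracy sags but flattens above chance.

A technician who knows the pace can instead lower B as time passes, even with nothing to lose by missing. As B approaches zero, so do the log odds, whatever v is. Nearly every trial therefore gets an answer, and accuracy descends gradually to about 50%, with clearer images falling further. Assuming constant B can put the endpoint some 20 points too high.

Each analysis step follows from this.

1. Shrinking bounds leave few trials unfinished, so count omissions by technician and clarity.
2. Premature guesses create an initial rise before the descent, so fit individual trials with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), keeping b1 ≥ 0. Grid-search a for the least squared error.
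3. The slowest bin includes earlier, better answers, so evaluate each curve at 1.5 s and give the group confidence interval.
4. Drift variability large enough to approach chance would leave many items unanswered, so require steep decline, a near-chance endpoint and rare omissions together.
5. Lowering B equals adding one rising urgency signal to both accumulators. Fit models with and without it, allowing drift variability in both and estimating its offset and shape.
6. Scarce late trials barely affect likelihood, so compare predicted omissions and late accuracy as well as BIC.

Support comes from practised adults judging motion, and labs disagree. Check your partly extrapolated endpoint by confirming a smooth RT tail and testing whether the regression falsely reaches chance on fixed-bound simulations. Do not presume it for unfamiliar, subsecond, very generous or often missed deadlines.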